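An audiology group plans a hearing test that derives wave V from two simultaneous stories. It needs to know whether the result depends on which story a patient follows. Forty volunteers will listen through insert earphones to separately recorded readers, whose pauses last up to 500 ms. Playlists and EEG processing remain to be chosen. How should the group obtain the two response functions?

The important property of this stimulus is that it is intermittent. Stops and starts can recruit a powerful, slow generator alongside the weak, rapid one under test. Deconvolution blurs the former in time, so an early latency no longer identifies the source.

Here the slow generator is the cortex, whose offset and onset responses to 500 ms pauses vary with attention. They displace the baseline across zero lag, and a sound hearing test might be rejected as sensitive to attention.

The group should mark silences exceeding 490 ms in each reader's track, zero the EEG wherever either is marked, and deconvolve the same masked data for both. Baselines must agree at negative lags before peaks are compared. Because stories differ even within one reader, the playlists must present each passage once followed and once ignored, in counterbalanced order.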